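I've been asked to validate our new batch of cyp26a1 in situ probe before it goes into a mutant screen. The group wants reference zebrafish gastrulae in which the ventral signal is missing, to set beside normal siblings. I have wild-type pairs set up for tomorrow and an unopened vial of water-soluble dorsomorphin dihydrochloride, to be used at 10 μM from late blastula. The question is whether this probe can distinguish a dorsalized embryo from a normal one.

My reference embryos have to be properly dorsalized, or I'll blame the probe for ventral staining that is really there. Dosing eggs as collected would be easiest, but this treatment is reported to lose much of its effect when the chorions stay on. They have to come off before the drug goes in.

First I'll make a 10 mM stock in water and freeze aliquots at −80°C. I'll line dishes with 1% agarose in E3 so that bare embryos don't stick, keeping the layer thin to limit dilution of the drug.

At about 3 hours, both groups go into 0.5 mg/mL pronase, along with spares. I'll swirl gently, watch for the first chorions to collapse, and immediately wash three times in E3. After that they must stay submerged and travel only in a wide, fire-polished glass pipette.

At sphere to dome, 4 to 4.3 hours, I'll move about 30, with as little liquid as possible, into 5 mL of E3 plus 5 μL of stock. The normal references get water instead. Both dishes stay dark at 28°C until 85% epiboly. Then I'll fix overnight in 4% paraformaldehyde at 4°C, wash, and store in methanol.

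I must judge the ventral cyp26a1 domain alone, since the gene is also expressed in the margin and anterior neurectoderm. I also need evidence that doesn't depend on the new probe. I'll stain some embryos for aldh1a2, whose strong dorsal domain should spread ventrally, and raise a few to see elongation at early somites and tail defects at one day. I expect only moderate dorsalization.

If it's weak, I'll confirm that the chorions were off at dosing before risking off-target effects with a higher concentration. The chorion warning is just one laboratory's observation, without numbers or a tested mechanism, so I'll put leftover intact siblings in drug and in water and see for myself.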